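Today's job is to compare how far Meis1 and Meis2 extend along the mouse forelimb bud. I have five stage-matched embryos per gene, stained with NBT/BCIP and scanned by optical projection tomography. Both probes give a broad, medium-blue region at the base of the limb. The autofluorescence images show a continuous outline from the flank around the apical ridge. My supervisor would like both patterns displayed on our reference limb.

Could the stain mislead the warp? That happens when dark precipitate hides a thin landmark epithelium, whose signal then maps into the tissue beneath and creates false overlap. Here the colour is moderate, the domains are broad, and the whole outline is visible, so my landmarks are intact. There is no reason to restain with fluorescence.

I will place the usual landmarks, fit a thin-plate spline to each anatomy scan, check the fit and apply it to the signal. Then I will compare the median domains of the two genes.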